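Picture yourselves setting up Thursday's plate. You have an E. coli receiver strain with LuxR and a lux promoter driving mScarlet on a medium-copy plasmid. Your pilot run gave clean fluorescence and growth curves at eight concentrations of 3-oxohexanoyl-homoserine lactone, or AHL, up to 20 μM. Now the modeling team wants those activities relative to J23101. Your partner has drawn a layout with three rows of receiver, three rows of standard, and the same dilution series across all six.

That layout looks careful, but ask what happens inside the standard. If it carries LuxR and you add AHL, you can repress J23101 itself. Expect a smaller loss from 10 nM to 1 μM, and possibly three quarters at your top dose. Divide by a quarter of the proper number, and your receiver looks four times too strong. In general the inflation is 1/(1 − r), where r is the fraction lost. It varies with dose, so your curve bends, and it is promoter-specific, so it won't cancel.

Here is what you do. Put J23101 on the receiver's backbone, with the same mScarlet, ribosome binding site and junction. Keep the LuxR cassette in the same place, because at medium copy its burden alone may cost about half your output.

Then comes the step that matters most: give those reference wells solvent only. If you ever can't keep AHL away, leave LuxR out of the reference and measure its burden separately.

Next, subtract your backgrounds, take the slope of fluorescence against time, and divide by optical density. Average that over exponential growth and call it S. Your Relative Promoter Units are S for the receiver at each dose divided by S for the solvent-only reference. All eight doses share that denominator. Tell the modelers it had LuxR and no AHL.

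Your partner's dosed wells still have a job as a diagnostic. The evidence here is thin and the mechanism unknown, so don't use my rough figures as corrections. Grow J23101 with and without LuxR, each with and without AHL. For the LuxR strain, calculate r = 1 − S(with AHL)/S(without AHL). Run PlacIQ alongside. If only J23101 drops, and only with both components, that's specific repression. If both drop, suspect something global. Healthy growth won't rule out repression or burden. And look at what drives luxR, because J23101, J23102 or J23104 there needs the same test.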